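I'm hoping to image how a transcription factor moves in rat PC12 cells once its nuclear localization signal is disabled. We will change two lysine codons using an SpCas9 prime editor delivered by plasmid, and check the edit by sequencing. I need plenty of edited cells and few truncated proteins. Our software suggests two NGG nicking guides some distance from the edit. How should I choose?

Widen the search first, because both suggestions also nick unedited DNA and risk indels. Look for PE3b guides, which match the edited sequence, at NAG as well as NGG. In a mouse cell line, at one site at least, an NAG guide of this kind modestly outperforms no second nick with very few indels. Rat cells need their own test.

Compare any NAG candidate, your best NGG guide and a non-targeting guide in triplicate, keeping editor, pegRNA and total guide constant. Sequence against untreated cells, then image the most highly edited condition with tolerable indels.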